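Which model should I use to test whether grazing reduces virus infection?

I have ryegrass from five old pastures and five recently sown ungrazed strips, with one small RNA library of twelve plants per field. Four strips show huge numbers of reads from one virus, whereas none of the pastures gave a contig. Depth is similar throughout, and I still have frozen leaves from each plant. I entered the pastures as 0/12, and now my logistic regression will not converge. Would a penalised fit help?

Fix the response variable before changing the model, because you do not have counts yet. A strong library means at least one infected plant. A blank one is compatible with anything from none to all twelve, since viral small RNA output depends on how actively the plants silence the virus. The huge signal in your strips says nothing dependable about sensitivity in the pastures.

Change those zeros to missing values. Extract the frozen leaves individually, pool aliquots by field, and run RT-PCR on all ten pools using primers checked against your contigs. Include both positive and negative controls, and verify the bands by sequencing. For each pool that amplifies, test its twelve members. Then model positives out of plants tested, allowing for clustering by field.

The apparent effect could shrink or even reverse. Long-standing infections may provoke weaker silencing, which would make old pastures look cleaner. That explanation is unproven, but comparing RT-PCR with sequencing will show whether your misses concentrate there. Your design also confounds grazing with sward age, so even a real difference cannot be credited to grazing alone.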